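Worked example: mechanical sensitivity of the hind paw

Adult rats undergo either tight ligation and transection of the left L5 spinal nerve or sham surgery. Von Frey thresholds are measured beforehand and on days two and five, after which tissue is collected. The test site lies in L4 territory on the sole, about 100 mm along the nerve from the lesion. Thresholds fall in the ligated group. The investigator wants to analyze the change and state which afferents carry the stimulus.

Attribution becomes difficult when L5 has had time to regenerate. Its axons can grow around the ligature, often as an inconspicuous translucent strand, and can conduct from the sciatic nerve by two weeks and reach the paw by three to four. Responses at those later times cannot be credited wholly to spared fibers unless that route is tested or cut.

Here, testing ends on day five. Even at 4 mm/day, axons would have covered only 20 mm of the 100 mm path. L5 cannot be carrying signals from the sole, so the ordinary analysis is appropriate.

1. Check in the records that the same plantar site, acclimation period and threshold procedure were used at each session, and note whether the tester was blind to the surgery.
2. Obtain one threshold per paw for each rat on each day. Treat the rat as the experimental unit, because repeated filament applications are not independent animals.
3. Plot each animal's course from baseline. A logarithmic scale is usually suitable because filament forces are spaced roughly logarithmically.
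4. Compare the change in ligated rats with that in sham rats, using an analysis that accounts for repeated measurements. Give the difference with its confidence interval.
5. Report the test site and postoperative days, and attribute transmission from the paw to spared afferents. These will be mainly L4 fibers at this site, although neighboring dermatomes overlap.

No tracer injection, root recording or second transection is needed to support this reading.

The conclusion concerns the pathway that carries the stimulus. It does not establish where the hypersensitivity originates, since injured L5 neurons remain connected to the cord and their spontaneous firing may influence its excitability. If the comparison with shams supports the fall, the investigator can report early mechanical hypersensitivity to input conveyed by spared afferents.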